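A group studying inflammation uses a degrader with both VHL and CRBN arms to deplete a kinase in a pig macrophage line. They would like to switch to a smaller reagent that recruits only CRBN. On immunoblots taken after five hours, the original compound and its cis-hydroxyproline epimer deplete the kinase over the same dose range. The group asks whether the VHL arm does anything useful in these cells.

**1. Do the blots show that the arm is dispensable?**

No, they leave the question open. Flipping the stereocenter removes VHL binding, but it may also let more compound build up in the macrophages. The surviving CRBN arm could then make up for a large loss.

**2. Which experiment would answer the question?**

Give the original degrader to matched wild-type and VHL-knockout macrophages, and compare potency and degradation rate. Slower or weaker depletion in the knockout points to a VHL contribution, although clonal variation can enlarge the difference. If editing is impractical, pretreat with 20 µM VH298 and confirm that this stops a VHL-only degrader in the pig cells.

**3. How could the group detect unequal exposure?**

They should measure each compound's displacement of a CRBN tracer in intact and lysed cells, at times on either side of five hours, and divide the intact-cell IC50 by the lysate IC50. If lysate values agree, a smaller ratio suggests better availability. This effect has little documentation, so they must determine which compound, if either, it favors.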